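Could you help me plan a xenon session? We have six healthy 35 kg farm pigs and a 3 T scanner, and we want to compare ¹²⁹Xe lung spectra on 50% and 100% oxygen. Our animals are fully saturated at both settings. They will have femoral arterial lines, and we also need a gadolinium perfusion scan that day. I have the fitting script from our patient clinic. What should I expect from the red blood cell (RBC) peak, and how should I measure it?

Plan for the peak to drop by roughly 1.5 to 2 ppm on pure oxygen. Experience with patients would suggest a rise with saturation and then no further change. Pigs respond in the opposite direction, and full saturation does not appear to stop them. Your most useful tool is therefore the arterial line, which gives you oxygen pressure (PaO₂).

First, forecast each shift in ppm as 208.8 − 0.01 × (PaO₂ − 180), staying within about 180 to 390 mmHg. Allow for the RBC line to broaden by something like 10 Hz and for its ratio to the membrane signal to gain around a fifth.

Second, add a 75% setting and shuffle the order for each pig. Give each setting about 20 minutes, draw blood immediately before scanning, and match inflation every time. Do the gadolinium scan last, since contrast could confound the shifts.

Third, reset your script's bounds and starting values from your own averaged pig spectrum, or it may miss the peak altogether. Fit the time-domain signal, making the membrane line Voigt and the other two Lorentzian.

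Fourth, tabulate both the gas-referenced positions and the RBC-to-membrane gap. The membrane should budge only about 0.1 ppm while the gap closes. Matching movement in both points to your reference.

Fifth, fit shift against measured PaO₂, as saturation will tell you nothing. Your middle setting tests for bending. Should you later include hypoxia, consider a − b × ln(PaO₂).

Finally, if you want to estimate PaO₂ from spectra, leave out one pig at a time and add linewidth and its interaction with shift only if those predictions improve. Keep regional comparisons within the same lobe, and regard oxygen maps as unvalidated.

My figures rest on little evidence, so let your randomized measurements settle the slope. Please keep that calibration for healthy pigs only.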